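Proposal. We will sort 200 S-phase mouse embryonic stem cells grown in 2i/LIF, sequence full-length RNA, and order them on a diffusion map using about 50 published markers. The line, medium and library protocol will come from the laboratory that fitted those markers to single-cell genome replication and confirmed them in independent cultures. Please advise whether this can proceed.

Review. I paused at the use of someone else's gene list, because an expression signature may stop tracking a process in a new setting. Seurat's tumor-derived defaults, for example, can place most S-phase cells of this kind in G1, probably through a difference in species or cell type.

No such difference exists here. The markers were tied to the replicated fraction of the genome in the very line and medium proposed, and ordering sorted S-phase cells is the task for which they were validated. There is no need to repeat the paired DNA sequencing. Proceed with RNA alone and build the map from the published set.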